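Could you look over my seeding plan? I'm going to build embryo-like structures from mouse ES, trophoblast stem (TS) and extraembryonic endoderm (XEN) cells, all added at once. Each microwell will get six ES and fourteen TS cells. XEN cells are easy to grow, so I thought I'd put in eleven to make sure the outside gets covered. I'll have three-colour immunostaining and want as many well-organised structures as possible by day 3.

Keep your ES and TS numbers, but bring XEN down to four or five. That is usually enough to cover both compartments. Near the dose you propose, XEN can seal off the ES cluster, leaving a handsome coat with TS stranded outside. Stronger adhesion to ES probably gives XEN the advantage over TS, though that explanation is unproven.

Labs differ in what they find, and there is no firm cutoff, so I would plan it this way:

1. Set up neighbouring wells at five and ten XEN cells per microwell, on three separate occasions.
2. Fix samples on days 1 and 3, and label ES with Oct4, TS with Tfap2c and XEN with Gata4.
3. Examine about 100 structures per dose each day. Note whether TS is shut out, whether the coat is closed, and whether one ES and one TS compartment touch inside it.

If ten consistently excludes more TS, use five, testing intermediate doses if day 3 coats have gaps. Otherwise, move to ten only if it reliably yields more correct structures.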